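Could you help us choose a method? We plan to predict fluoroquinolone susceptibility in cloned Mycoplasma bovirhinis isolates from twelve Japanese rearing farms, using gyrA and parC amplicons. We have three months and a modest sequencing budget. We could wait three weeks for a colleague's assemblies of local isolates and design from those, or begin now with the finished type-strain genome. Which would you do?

Your choice turns on how well a single specimen represents everything you will test. Detection that depends on a short matching site can fail on variants, and that failure looks like absence. An antibody, for example, can lose sight of a protein after its sugars are enzymatically removed, possibly because one amino acid changes in the process, although a general stain still shows the protein.

Type-strain primers would be your antibody, and the local assemblies your general stain. With the primers alone, you could label poorly susceptible isolates as susceptible, because the gene you read would be normal and the altered one invisible.

I would wait. Japanese isolates commonly carry parC′, usually in addition to parC, and its protein is only about 76% identical. Often it alone has the Ser80 substitution associated with low susceptibility. Search the assemblies with ParC using tblastn and genetic code 4. If parC′ doesn't appear, sequence an isolate with a high minimum inhibitory concentration but wild-type parC. Then amplify gyrA, parC and parC′ separately throughout, calling low susceptibility for a GyrA Ser83 change combined with a Ser80 change in one or both homologs.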